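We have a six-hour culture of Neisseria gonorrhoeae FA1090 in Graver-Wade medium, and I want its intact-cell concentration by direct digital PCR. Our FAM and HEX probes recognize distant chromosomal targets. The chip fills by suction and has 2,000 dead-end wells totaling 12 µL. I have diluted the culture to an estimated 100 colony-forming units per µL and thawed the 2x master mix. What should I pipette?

Normally you would stir the sample into the master mix, but PCR reagents can lyse gonococci, scattering their targets among wells and costing you cells. Speed only shortens that exposure.

Load 2.5 µL of your suspension by itself first. Follow with 8 µL of cell-free PCR mix containing 5 µL of 2x master mix, then seal immediately with oil. Each cell is now confined before it can burst, so its FAM and HEX signals stay together. The gain over very fast premixing is unmeasured, so compare a premixed chip.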